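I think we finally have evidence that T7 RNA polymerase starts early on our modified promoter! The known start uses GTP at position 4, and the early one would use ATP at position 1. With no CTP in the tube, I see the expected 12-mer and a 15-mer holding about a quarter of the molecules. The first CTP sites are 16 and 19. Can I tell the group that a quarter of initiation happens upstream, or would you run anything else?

Tell them “between zero and a quarter” for now. Leaving out CTP can give a leaky stop, and ordinary transcripts continuing to the second site are also 15 nucleotides long, since 19 − 4 = 15.

Rerun under identical conditions with [γ-32P]GTP alone as tracer, no phosphatase, and a dead-enzyme control for kinase activity. Polymerase-dependent label in the 15-mer means it includes RNA from the known start. If that lane's long/short ratio is r, your upstream share becomes roughly 0.25 − 0.75r, assuming similar turnover and little leakage beyond 19.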